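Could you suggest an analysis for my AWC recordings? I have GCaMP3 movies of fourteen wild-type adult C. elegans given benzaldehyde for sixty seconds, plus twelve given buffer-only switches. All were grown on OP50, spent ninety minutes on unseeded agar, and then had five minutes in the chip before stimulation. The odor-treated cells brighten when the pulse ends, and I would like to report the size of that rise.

A hasty average of each trace's maximum would overstate the rise, because even noise has a positive maximum. Your buffer recordings let you judge that contribution.

A much larger problem can arise when adults are imaged directly from food, since the removal response may then be absent altogether. Your animals spent ninety minutes on unseeded agar, so that concern does not apply and the standard analysis is appropriate.

1. Subtract background and define F₀ as the mean fluorescence in a fixed baseline window.
2. Calculate ΔF/F₀ = (F − F₀)/F₀ for each animal and align the traces to odor removal.
3. Measure peaks in the same window after the switch in both groups.
4. Show individual peaks beside the mean traces, and report the odor-minus-buffer difference with a confidence interval. This comparison also accounts for spontaneous activity.

Read a rise above buffer as the ordinary AWC removal response, and state the 95 minutes off food in your methods. Findings on feeding dependence differ among labs, so test a fed group before extending your estimate to fed animals.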